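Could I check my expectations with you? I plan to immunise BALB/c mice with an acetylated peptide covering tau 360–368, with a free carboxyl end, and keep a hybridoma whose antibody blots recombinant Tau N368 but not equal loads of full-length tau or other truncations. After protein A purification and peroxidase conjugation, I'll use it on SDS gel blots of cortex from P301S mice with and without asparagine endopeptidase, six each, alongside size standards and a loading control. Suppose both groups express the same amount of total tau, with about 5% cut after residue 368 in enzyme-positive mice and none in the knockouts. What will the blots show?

Your screen indicates that the antibody needs the free end at residue 368. Uncut tau will be about twenty times more abundant than the fragment, so could weak cross-reaction mislead us? It would need to reach several percent to rival the fragment's signal, which your equal-load screen should have revealed, and full-length tau runs higher anyway. Direct peroxidase conjugation also avoids detecting endogenous mouse IgG near 50 kDa. And 5% of overexpressed tau should be ample to detect.

So I expect an N368 band in the six enzyme-positive samples, roughly 8 kDa below full-length transgenic tau, and essentially none in the six knockouts, with comparable loading controls.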